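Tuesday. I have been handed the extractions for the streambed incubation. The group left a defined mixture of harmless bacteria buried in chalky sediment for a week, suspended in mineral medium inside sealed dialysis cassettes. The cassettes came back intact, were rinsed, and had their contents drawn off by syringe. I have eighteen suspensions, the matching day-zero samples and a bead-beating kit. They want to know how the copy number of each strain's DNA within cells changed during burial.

I should pellet the cells and bead-beat each whole pellet as usual, treating both time points identically.

Chalky sediment did give me pause. When grains share the lysis tube, they can lose more DNA than the cells on them provide, perhaps by adsorption or shielding. Reports on that are inconsistent, so for a scoop of streambed I would check with whole-cell spikes, lysing with and without solids. But these bacteria sat behind intact dialysis membrane, which admits small solutes and excludes mineral grains. I have no solids to remove, and a preliminary slow spin could only cost me cells.

I will record each suspension's volume, spin equal aliquots at 10,000×g, and draw off the liquid with its dissolved DNA. The pellets go into lysis buffer, through the beads and onto the columns, with a blank alongside. Then I will run strain-specific digital PCR, including a dilution to reveal inhibition. Copies per mL equal copies per µL of eluate, times elution volume, divided by the millilitres pelleted. Those values get compared with day zero.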